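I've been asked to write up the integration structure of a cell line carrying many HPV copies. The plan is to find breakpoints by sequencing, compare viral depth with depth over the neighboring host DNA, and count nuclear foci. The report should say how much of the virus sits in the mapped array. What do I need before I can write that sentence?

I should run fiber-FISH to learn which arrangements exist, then a Southern blot to divide the copies between them. Even with one main breakpoint pair, one prominent focus and matching depths, a virus-only tandem array can accompany the virus-host array. That is established in HPV16 W12 subclones, and I can't presume my line is exempt.

On counterstained fibers, I'll score everything with viral signal, whether or not the flanking probe appears. Alternating repeats look spaced, while virus-only repeats look long and continuous. It will be tempting to turn that tally into percentages, but roughly a third of fibers can be virus-only while the mapped array holds nearly every copy.

So the number must come from blotting the sequenced passage, using a full-length viral probe and a diluted viral standard. A non-cutter digest will reveal episomes. A separate single-cutter digest must resolve junction bands from the genome-length band produced by head-to-tail repeats or episomes.

I'll credit the alternating repeats with only the junction bands' share, and write "nearly all" if they carry almost the entire signal.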